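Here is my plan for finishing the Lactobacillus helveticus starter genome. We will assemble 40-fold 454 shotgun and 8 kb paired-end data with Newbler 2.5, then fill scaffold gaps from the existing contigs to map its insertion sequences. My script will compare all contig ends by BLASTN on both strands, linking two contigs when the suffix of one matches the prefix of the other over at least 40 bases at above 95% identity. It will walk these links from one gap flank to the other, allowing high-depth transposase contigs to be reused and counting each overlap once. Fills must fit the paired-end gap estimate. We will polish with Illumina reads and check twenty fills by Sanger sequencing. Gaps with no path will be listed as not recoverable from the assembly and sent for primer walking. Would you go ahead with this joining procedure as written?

The joins you care about involve collapsed insertion sequences, so it matters what the end of such a contig contains. Suppose one element sits at five sites. Reads from all five assemble together, but beyond the element's edge they lead into five different flanks. The contig can represent only one, and may follow it for a short distance before ending.

At that site, your suffix and prefix would match. At the other four, the flanking contig could match the element perfectly yet disagree with the repeat contig's final bases. Your script would then report no path although the bridge is in the assembly. Loosening the identity threshold to force the join would risk copying in sequence from the wrong site.

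So I would not go ahead as written. Allow correctly oriented local overlaps that stop short of the repeat contig's end, measuring identity over the aligned part only. Cut off the disagreeing tip and retain the unique flank before merging. Keep the gap size test, and include trimmed joins among your twenty Sanger checks. Only gaps still open afterwards need primer walking.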